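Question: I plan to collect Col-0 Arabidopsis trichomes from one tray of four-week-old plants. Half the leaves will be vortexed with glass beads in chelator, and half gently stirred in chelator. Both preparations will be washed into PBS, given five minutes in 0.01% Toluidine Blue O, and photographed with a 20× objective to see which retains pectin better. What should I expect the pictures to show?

Best answer: Your samples will have taken different amounts of physical punishment, and your probe has to work its way in from outside. Battered material tends to admit reagents sooner, so a brief exposure can rank samples by leakiness, whatever they contain.

Hormone researchers meet something similar when they spray sterile, jasmonate-deficient plants. Even the known active hormone can fail to restore fertility, possibly because it never reaches the anthers inside closed buds.

Your equivalent of the closed bud is probably the undamaged wall of a stirred trichome. Expect mostly pinkish purple cells after vortexing, and mostly clear or faint ones after stirring. You would be tempted to say that stirring in chelator extracted the pectin, but those same cells colour if left longer.

So give stirred trichomes about an hour, even though five minutes serves for vortexed ones. For your comparison, keep both in the dye for at least an hour in the dark, and check with a two-hour aliquot that the positive fraction has stopped climbing. Stain another aliquot of each with Ruthenium Red, which colours both kinds evenly. Suspect depletion only if that and the prolonged Toluidine Blue stain are both weak, and then confirm it chemically.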